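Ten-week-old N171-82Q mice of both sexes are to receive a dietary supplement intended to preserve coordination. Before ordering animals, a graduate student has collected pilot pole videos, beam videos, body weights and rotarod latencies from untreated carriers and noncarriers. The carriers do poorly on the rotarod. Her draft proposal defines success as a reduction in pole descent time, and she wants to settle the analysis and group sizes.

A mouse can reach the bottom of a pole early even though its motor control is poor, so a short time does not establish good coordination.

**Question 1. What should she expect from untreated carriers?**

They may well be faster than noncarriers. N171-82Q mice tend to descend quickly at 6 to 10 weeks, as BACHD mice do from 2 to 12 months, despite rotarod deficits. Age matters, since N171-82Q males can be slower by 14 weeks and females may fail to learn the task by 18. Sliding, poor braking and urgency to get down are untested explanations. Results also conflict across laboratories, so she should check the direction in her pilot with two-sided tests, especially if she will retest animals.

**Question 2. How can she tell what a time means?**

Above all, she should count slides, falls and beam slips beside it. She should place mice head-up on a rough rod 15 mm wide and 80 cm long, train them one day, and film five trials the next, at least 30 minutes apart. Starting latency, turning time and total time each get a score.

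Averaging the four shortest trials could favor slides, so she should also analyze controlled descents alone and list exclusions by genotype. She should then repeat the comparison with carriers within two standard deviations of mean noncarrier weight. Finally, she should compare times with rotarod latency, climbing frequency and grip strength divided by body weight.

**Question 3. How should she define success and size the groups?**

Her draft could reward a supplement that makes mice slide more. She should choose rotarod latency or beam slips as the primary endpoint and define rescue as a shift toward noncarrier values, which may include slower descent. For 80% power at a two-sided alpha of 0.05, she needs about n = 16σ²/(fΔ)² per group. Here σ is the pilot standard deviation, Δ the genotype gap and f the fraction rescued, estimated for each sex. Detecting half rescue of a gap of two standard deviations takes about 16 mice per group.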